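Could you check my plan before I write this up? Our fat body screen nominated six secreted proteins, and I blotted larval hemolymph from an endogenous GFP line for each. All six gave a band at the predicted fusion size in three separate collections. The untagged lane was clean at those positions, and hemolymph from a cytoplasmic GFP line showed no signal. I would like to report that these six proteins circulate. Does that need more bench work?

Go ahead and report them. Anti-GFP blots can miss half or more of real circulating proteins, so when candidates give blank lanes, you need a panel of similarly tagged, known circulating proteins to judge the confirmation rate. All six of yours appeared, which leaves no misses for such a panel to explain. Your controls already address background and cell leakage, the main concerns for a positive band. Show the blots with both controls, give the expected and observed sizes, and state that each fusion was reproducibly detected in hemolymph.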